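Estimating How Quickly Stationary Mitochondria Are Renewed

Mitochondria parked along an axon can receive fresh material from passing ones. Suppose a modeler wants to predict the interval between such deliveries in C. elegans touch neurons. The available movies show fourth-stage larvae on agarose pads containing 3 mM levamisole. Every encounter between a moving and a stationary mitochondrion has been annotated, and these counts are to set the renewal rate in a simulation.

The simulation will inherit any effect of immobilization. At this dose, levamisole makes about twice as large a share of mitochondria move, and encounters become more frequent. Renewal may therefore look too fast, even though anterograde movement is slower.

Obtain the model's inputs from worms held without drugs under a microfluidic membrane. For each animal, divide encounters by the product of stationary mitochondria and hours recorded. The reciprocal estimates the interval between encounters at one site. An encounter is only an opportunity for exchange, so this interval does not directly measure renewal.

To assess the older movies, also record stage-matched worms with drug on pads and with drug under the membrane. Keep membrane pressure, axonal region, duration, and scoring constant. If both treated groups depart similarly from the untreated group, attribute the difference to levamisole. If the two membrane groups agree instead, examine the mounting.

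Do not simply halve the old rates, because the approximate doubling applies to the moving fraction. Evidence about turnover itself is thin, so run the model separately with treated and untreated inputs to see how much the prediction changes.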